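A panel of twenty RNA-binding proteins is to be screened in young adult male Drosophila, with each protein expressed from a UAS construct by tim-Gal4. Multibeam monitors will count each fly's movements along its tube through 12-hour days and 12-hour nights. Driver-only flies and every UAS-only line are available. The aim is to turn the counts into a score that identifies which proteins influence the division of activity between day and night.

Start with a fly's mean day activity D and mean night activity N. The index I = (D − N)/(D + N) expresses their balance independently of overall activity.

Define a line's shift S as its mean I minus that of a parental control, calculated for each parent in turn. The driven line makes a Gal4-driven protein and the parents do not, so S contains both the protein's own effect and any generic effect of driving a transgene. More flies sharpen this total without separating its parts.

The generic part is real. In young males, tim-Gal4 driving β-galactosidase or luciferase shifts the balance, though period and rhythm strength show no detectable change.

We therefore need S for unrelated proteins. Include driven lacZ and luciferase, plus their UAS-only controls, in every run, with backgrounds matched where possible. Then estimate, with confidence intervals:

S(candidate) − S(lacZ)

S(candidate) − S(luciferase)

Different proteins need not produce equal generic shifts, so these are comparisons rather than exact corrections. Advance as hits the candidates that separate clearly from both reporters.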